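Can a large change leave a percentage almost untouched? Cells exhibit pieces of their proteins on carriers called MHC class I. When an abundant protein is rapidly degraded, more of one piece appears, but the carrier's total can climb too, probably because it was short of cargo. Expressed per carrier, the response looks smaller than it is.

The general difficulty is that a part and its whole can respond together, and division discards the shared response.

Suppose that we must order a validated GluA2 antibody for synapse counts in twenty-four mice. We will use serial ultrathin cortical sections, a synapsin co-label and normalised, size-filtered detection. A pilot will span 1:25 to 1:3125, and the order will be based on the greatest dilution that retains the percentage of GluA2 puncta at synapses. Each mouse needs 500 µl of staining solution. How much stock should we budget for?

The budget rests on a part divided by its whole. Detected synapses stand in for the protein piece, and all GluA2 puncta for the carrier. Both fall here instead of rising, but the cancellation is alike. The pilot will probably endorse 1:3125, implying about 4 µl of stock, and every mouse would then be undercounted.

Limited evidence indicates that such a dilution series leaves the synaptic percentage roughly unchanged while reducing detected density two- to eightfold. Keep the percentage for comparing suppliers' antibodies, and score the pilot by synapses per cubic micrometre at a constant cutoff. For 12 ml of solution, provisionally budget 96 to 480 µl, corresponding to 1:125 through 1:25. Place the order once the pilot shows which dilution preserves density.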